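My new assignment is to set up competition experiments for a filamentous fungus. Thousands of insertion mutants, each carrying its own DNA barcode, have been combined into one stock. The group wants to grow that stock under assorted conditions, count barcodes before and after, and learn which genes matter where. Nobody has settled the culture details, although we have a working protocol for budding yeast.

Yeast cells separate and remix as they grow, whereas hyphae stay connected. A flask's biomass might therefore mostly record which germlings got ahead by accident. Whatever the cause, liquid replicates can correlate as poorly as 0.1, while new conidia harvested from agar can reach about 0.6. Plates will be my default.

I need to divide fresh conidia into a baseline sample and inocula for test and matched control agar. When the cultures have sporulated, I will mix each replicate's conidia and sequence their barcodes. I will take the log2 ratio of final to baseline relative abundance and average it per gene. Because this also measures spore production, a specific defect must show against the control medium as well as the baseline.

I must check that our spores are uninucleate, since otherwise we need homokaryon purification first. Conditions that stop sporulation and questions about submerged growth need another assay. Experience with this approach is confined to one species, so I will test replicate agreement and known pathway mutants before committing everyone's samples.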